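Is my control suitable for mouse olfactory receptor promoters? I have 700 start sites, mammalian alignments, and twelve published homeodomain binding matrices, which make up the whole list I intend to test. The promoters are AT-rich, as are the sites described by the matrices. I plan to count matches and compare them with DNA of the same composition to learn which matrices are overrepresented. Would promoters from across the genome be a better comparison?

Keep your composition-matched control. There is a real problem in these promoters, but it concerns discovering motifs from scratch. The program MEME misses their homeodomain motif when its model of chance DNA comes from the surrounding sequence, and finds homeodomain-like motifs with a genome-wide promoter model. You are supplying twelve matrices in advance, so there is no discovery stage at which one could be overlooked. Comparing with less AT-rich promoters would credit your matrices for matches that base composition alone produces.

Here is the procedure.

1. Extract the 200 bases upstream of each start site and remove near-duplicates, so that recently copied genes do not count as independent evidence.
2. Fix a match threshold for each matrix and scan both strands. Use the same thresholds for every control.
3. Compare the counts with those in the adjacent 200 bases. This asks whether sites are concentrated near the start of transcription.
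4. Make 10,000 shuffled versions of the promoter set, preserving dinucleotide frequencies, and count again. Enrichment is the real count divided by the mean shuffled count. If k shuffled sets equal or exceed the real count, take p = (k + 1)/10,001. Homeodomain sites in these promoters are enriched by up to about twofold, so a modest ratio deserves attention.
5. Use your alignments to compare conservation at matched sites with conservation at the other promoter bases.
6. Correct each test for twelve matrices, for example by multiplying its p-values by twelve and capping them at one.
7. Plot match positions relative to the start site. TATA boxes in these promoters cluster sharply even though they fail the adjacent-window and conservation tests, so the plot carries information of its own.

Step 4 answers your question most directly. Run the analysis with the matched controls you planned, and report each matrix's enrichment alongside its corrected p-value.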